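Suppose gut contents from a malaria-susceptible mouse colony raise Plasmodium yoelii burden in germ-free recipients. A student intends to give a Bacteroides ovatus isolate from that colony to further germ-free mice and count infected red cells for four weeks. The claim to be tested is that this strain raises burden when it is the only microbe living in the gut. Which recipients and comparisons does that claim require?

Use the germ-free mice as planned. The choice follows from what produces each measurement.

A mouse's parasite burden reflects the host, the challenge, the isolate and any other resident microbes. Holding the host and challenge constant, the difference between isolate and saline groups measures the isolate's effect in whatever community is present. The claim specifies that no other microbes are present, so the recipients must start with none.

Trouble arises when that difference is used to decide whether a strain can contribute to susceptibility at all. A Bacteroides isolate can do nothing in germ-free mice and still raise burden in susceptible-colony mice made resistant with vancomycin. But those treated animals retain other bacteria, so no result in them could establish that the strain works alone.

The design therefore needs germ-free mice given the isolate, others given saline as the baseline, and others given whole contents to show that the recipients can respond. Confirm colonization and freedom from contamination, challenge the groups together, and report whether the strain alone raises burden under those conditions.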